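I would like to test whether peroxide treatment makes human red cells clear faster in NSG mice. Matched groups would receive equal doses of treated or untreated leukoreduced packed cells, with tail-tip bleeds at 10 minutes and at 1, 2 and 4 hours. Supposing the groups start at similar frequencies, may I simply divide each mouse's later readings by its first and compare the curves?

Your cells are leukoreduced and packed, and that product declines without rebound in these mice. The hours-long rise that can spoil an early baseline occurs with unwashed, leukocyte-enriched whole blood. With matched groups and similar starting frequencies, a 10-minute baseline can detect oxidative damage.

Calculate 100 × later frequency ÷ 10-minute frequency for each mouse. Call this relative survival, since some cells leave before the first bleed, and show the raw frequencies with it. Go ahead with the comparison as planned.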